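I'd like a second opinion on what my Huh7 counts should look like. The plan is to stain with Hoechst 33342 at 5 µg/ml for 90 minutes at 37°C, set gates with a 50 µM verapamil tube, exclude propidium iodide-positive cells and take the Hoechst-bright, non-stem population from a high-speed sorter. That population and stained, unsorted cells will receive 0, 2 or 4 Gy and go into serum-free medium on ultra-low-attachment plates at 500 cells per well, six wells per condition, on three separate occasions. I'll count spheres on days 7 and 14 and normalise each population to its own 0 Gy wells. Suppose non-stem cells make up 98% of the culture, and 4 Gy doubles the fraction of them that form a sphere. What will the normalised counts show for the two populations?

If I imagine these counts misleading me despite good gates and healthy controls, my first suspect is the sorter, because only one population passes through it. Shear and pressure could reduce sphere formation. But the sorted 0 Gy wells suffer the same loss, so it cancels on normalisation. Sorting would have to change the radiation response itself, and substantially, to hide a doubling. I think that is unlikely with viable Huh7 cells, and a mock-sorted sample would check it.

Next I consider the Hoechst, which the bright cells retain and which can be toxic or alter radiosensitivity. Both populations are stained, though, and both consist almost entirely of those bright cells. The dye could limit extrapolation to unstained cultures, but it should not separate the two arms much, and I am taking the doubling as given.

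What normalisation hides is who made the baseline spheres. The stem fraction is 2% of the cells but could supply much more than 2% of the spheres. If those cells form spheres ten times as efficiently, they supply about 17% of the unsorted baseline. With their output unchanged by radiation, the unsorted ratio would be about 1.8, or 1.75 if it halved. They would need a roughly fiftyfold advantage to supply half the baseline and pull the ratio down to 1.25 to 1.5. That is possible, but dye efflux is an imperfect marker of sphere formation, so I expect a more modest advantage.

I therefore expect both populations to rise at 4 Gy, with the sorted non-stem cells at about 2 and the unsorted cells close behind, at roughly 1.7 to 2, each against its own baseline of 1. The 2 Gy values are probably intermediate, although your assumption doesn't fix them. Similar curves would make sense because the populations are largely the same cells, and the raw 0 Gy counts will help show whether the stem fraction contributes enough to open a wider gap.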